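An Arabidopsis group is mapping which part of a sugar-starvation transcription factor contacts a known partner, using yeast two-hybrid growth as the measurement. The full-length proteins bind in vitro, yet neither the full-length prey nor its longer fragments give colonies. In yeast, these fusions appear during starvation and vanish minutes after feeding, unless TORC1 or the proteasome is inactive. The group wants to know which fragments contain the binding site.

Let prey be made at rate s and removed with rate constant k. Its steady level is s/k, so tenfold faster removal leaves a tenth as much to bind. Colonies require both sufficient bound prey and cell division. A blank can therefore reflect large k despite good affinity.

The remedy must lower k while preserving division. Rapamycin ties these together, because TORC1 drives both: protective doses can stop growth, while tolerable doses may leave k high. Inhibiting the proteasome lowers k downstream, and standard reporter yeast can still grow.

Accordingly, add 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS per liter of 55°C agar. This gives 75 µM drug, 0.5% DMSO and 0.003% SDS, which enables uptake. Spot tenfold dilutions on growth-control plates and separate histidine and adenine selections, with DMSO/SDS duplicates. After three days at 30°C, look for fragments that outgrow the negative control only under selection.

Evidence for this dose is slim, so verify stabilization by immunoblot and confirm the mapped site in vitro.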